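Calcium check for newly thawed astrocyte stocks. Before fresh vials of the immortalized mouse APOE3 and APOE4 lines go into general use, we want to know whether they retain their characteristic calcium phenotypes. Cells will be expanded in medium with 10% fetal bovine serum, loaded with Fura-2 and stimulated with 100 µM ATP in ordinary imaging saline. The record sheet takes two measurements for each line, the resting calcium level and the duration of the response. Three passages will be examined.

The choice of bath matters when these lines are compared on ATP peak height. APOE3 peaks rise to match APOE4 peaks within 2-5 minutes of serum removal, so that comparison needs 10% serum throughout. This record sheet asks for resting calcium and duration. The APOE4 line's lower resting level and longer responses show with or without serum, so use ordinary saline as planned.

1. Seed both lines at the same density and image them on the same day. This keeps differences in confluence and lamp output from being mistaken for genotype effects.
2. Load both with the same Fura-2 concentration for the same time. The dye buffers calcium, so unequal loading can alter the time course of a response.
3. Wash two or three times in saline and wait 20-30 minutes. The washes remove extracellular dye, and the wait allows de-esterification.
4. Mount the coverslip, start saline perfusion and select a cell-free region. Subtracting its signal at each wavelength keeps background out of the 340/380 ratio.
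5. Record a minute of steady baseline and take each cell's mean ratio as its resting level. Averaging reduces the influence of noise in single frames.
6. Apply 100 µM ATP in saline for a fixed period, and keep recording until the signal has recovered. Stopping early would cut off the longest responses.
7. Measure duration by the same rule for both lines, such as the time from onset to return to baseline. A fixed rule keeps the comparison independent of who reads the traces.
8. Average by coverslip and then by passage, because cells sharing a coverslip are not independent replicates.
9. Enter both measurements on the sheet. Release the stocks if APOE4 cells consistently rest lower and respond for longer, and thaw replacement vials if they do not.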